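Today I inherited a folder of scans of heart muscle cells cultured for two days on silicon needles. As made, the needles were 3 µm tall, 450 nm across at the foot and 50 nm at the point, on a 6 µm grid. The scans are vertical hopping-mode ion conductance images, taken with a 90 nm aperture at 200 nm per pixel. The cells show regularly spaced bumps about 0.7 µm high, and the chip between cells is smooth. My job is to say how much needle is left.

It is tempting to call the bumps stumps and say that the exposed needles dissolved. First, though, what would an intact needle look like?

Its wall angle from vertical is arctan[(base width − tip width)/(2H)], where H is height. I get arctan(400/6000), or about 3.8°. Its point is narrower than the aperture and only a quarter of a pixel wide. The pipette would usually miss that point, pass the wall with too little current loss to reach the setpoint, and stop at whatever lies below. Intact needles could therefore give me this smooth chip. Each bump could be a broken needle, or membrane climbing an intact one whose protruding tip went unseen. These files cannot settle it, and denser pixels would not make the walls easier to sense.

I need new scans with the pipette facing the walls more directly.

1. I will set the pipette and hopping axis to θ = 33° above the substrate.
2. I will use hops above H/sin θ, about 5.5 µm for an isolated needle, adding clearance where cells stand taller.
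3. I will try my aperture, setpoint and pixel size on a verified unused chip, then inspect it for damage. Little evidence exists on this effect, so I cannot assume a critical angle or rule out side contact.
4. I will scan the cultured chip at several rotations, since shadows will extend H/tan θ, about 4.6 µm.
5. I will slope-correct the step-like raw profiles and rotate them into chip coordinates. With w directed back up the pipette and u perpendicular and upward, height equals w sin θ + u cos θ.
6. I will measure calibration-grid noise at 33° and compare shapes and spacing with electron micrographs.

I will report shortening only if cultured needles measure short under settings that show unused ones at full height.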